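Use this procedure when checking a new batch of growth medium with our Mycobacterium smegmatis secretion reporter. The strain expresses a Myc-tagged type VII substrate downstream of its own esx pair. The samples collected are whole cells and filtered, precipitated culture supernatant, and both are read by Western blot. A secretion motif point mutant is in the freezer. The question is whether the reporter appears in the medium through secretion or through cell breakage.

1. Use the motif mutant as the negative control. It can mislead in detergent surface extraction, where signal may persist and deleting the esx pair is preferable. This assay measures only release into the medium, so that concern does not apply.
2. Blot matched amounts of cells and supernatant from both strains, to confirm that each makes the reporter.
3. Probe a cytoplasmic marker, because lysis mimics secretion.
4. Report secretion if only the unmutated reporter reaches the medium and the marker stays in the cells.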